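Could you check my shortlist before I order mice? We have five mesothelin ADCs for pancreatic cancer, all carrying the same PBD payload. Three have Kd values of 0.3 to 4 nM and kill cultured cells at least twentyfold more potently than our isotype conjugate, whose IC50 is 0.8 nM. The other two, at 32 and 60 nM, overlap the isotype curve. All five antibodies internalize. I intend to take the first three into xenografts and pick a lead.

Keep the other two in the running. Estimate target occupancy as C/(C + Kd), with C set to the isotype IC50. Ignoring avidity, they occupy only 1–2% of their target when nonspecific uptake or free payload is already killing the cells, so the overlap says little. They could still win in tumors, where tight binders tend to stall near vessels and clear faster through their target.

Advance every well-made conjugate that internalizes and binds cells specifically when titrated well above its Kd. If you can afford only three, span the affinities and epitopes.

Give equimolar doses at matched drug loading, and include the isotype ADC. High doses hide differences, so step down about threefold until the candidates separate, and follow regrowth for six to seven weeks. Stain tumors for human IgG at 24–72 hours and measure circulating antibody for at least three weeks, since early exposure can look identical.

Choose on durable low-dose control and tolerability. The evidence favoring moderate binders is narrow, so let these mice settle it for your target.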